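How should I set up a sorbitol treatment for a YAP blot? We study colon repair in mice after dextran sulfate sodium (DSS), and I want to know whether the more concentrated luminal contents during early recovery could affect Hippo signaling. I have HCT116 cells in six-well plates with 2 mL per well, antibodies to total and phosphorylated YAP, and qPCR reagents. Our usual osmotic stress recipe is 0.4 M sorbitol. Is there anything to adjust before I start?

Use 0.1 M sorbitol and lyse after 20 minutes. Colonic contents gain only about 100 mOsm/kg early in recovery from DSS, and YAP's response reverses with intensity. Around 0.1 M, inhibitory phosphorylation falls and target genes are induced. At 0.2 M and above, LATS activation raises phosphorylation, so your usual recipe could give you the wrong sign.

1. Match the dose to the tissue. Added sorbitol in mM is approximately injured minus uninjured osmolality in mOsm/kg. If your injury protocol is unusual, measure both fluids with an osmometer at several stages.

2. Make 1 M sorbitol in medium and add 222 µL to each 2 mL well. Give controls 222 µL of plain medium.

3. Blot the 20-minute lysates for phospho-S127, phospho-S381 and total YAP. Expect both phospho-to-total ratios to drop. If the change is faint, add replicates and keep the dose, because doubling it may reverse the effect.

4. Confirm activation in parallel wells by looking for increased CTGF and CYR61 transcripts.

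5. Find the reversal in your cells by comparing 0, 0.05, 0.1, 0.2 and 0.4 M at one density and time point. The top dose should raise phosphorylation and provides a contrast. Vary the time in a separate experiment.

6. Test the mechanism. The mild response needs OXSR1, which acts downstream of WNK and restrains Hippo kinases through RhoB and F-actin. OXSR1 knockout should remove both the drop and the gene induction. NLK can drive transient nuclear entry of YAP at high doses, but its knockdown should leave the mild-dose drop intact.

Don't skip step 5. Evidence for the mild response is limited, results from other labs are mixed, and the crossover, probably between 0.1 and 0.2 M, is unmapped. Recheck it for primary epithelium, other solutes or longer exposures. In animals, the link between luminal osmolality and pathway activation remains correlative.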